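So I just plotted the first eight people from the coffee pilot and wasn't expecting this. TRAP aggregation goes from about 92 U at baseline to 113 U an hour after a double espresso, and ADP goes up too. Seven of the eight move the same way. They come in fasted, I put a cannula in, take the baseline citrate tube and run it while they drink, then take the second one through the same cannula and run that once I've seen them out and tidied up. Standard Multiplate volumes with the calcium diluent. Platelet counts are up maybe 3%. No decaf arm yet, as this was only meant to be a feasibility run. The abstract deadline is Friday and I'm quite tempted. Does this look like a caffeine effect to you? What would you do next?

I wouldn't call it caffeine yet, because my first bet is sample timing. Your baseline goes on almost immediately, while the second tube rests as you see them out and tidy up. Very fresh citrated blood can read low on the Multiplate, particularly with the calcium diluent, so resting alone could lift both TRAP and ADP in nearly everyone by as much as you're seeing. A 3% rise in count is too small to explain a 23% increase.

The cannula is the next suspect, since the second sample comes through a line that has sat for an hour. Time of day, posture and settling after cannulation could also contribute. A real coffee effect remains possible, but this design can't separate it from any of those.

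Here is what I'd do before Friday:

- Pull the run times from the analyser and compare them with your draw times. Larger rises with longer waits would support timing, although similar waits for everyone would hide that relationship.
- Take several tubes in one draw from three or four fasted volunteers, with no coffee, and run them at about 5, 15, 30 and 60 minutes, including your usual delays. If they climb by around 20 U, you have your likely explanation in a morning. Run TRAP with plain saline alongside to see whether the diluent is responsible, as saline appears to avoid the early dip. ADP starts low with either, so you'd still need to rest the tubes.
- Repeat the protocol in a few people with espresso on one day and water on another, resting every tube for exactly 30 minutes at room temperature. Discard the first 3 to 5 mL from the cannula each time. If values still rise with water, try a fresh venepuncture for each sample.

If the rise survives matched timing and appears only with espresso, move on to a randomised, blinded crossover against decaf, with 24 to 48 hours off caffeine beforehand. That is the comparison that lets you name caffeine.

For Friday, I'd submit only if the checks are done, or as a feasibility abstract that states the unequal rest and lack of a control. A clear timing effect could make a useful methods abstract itself.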